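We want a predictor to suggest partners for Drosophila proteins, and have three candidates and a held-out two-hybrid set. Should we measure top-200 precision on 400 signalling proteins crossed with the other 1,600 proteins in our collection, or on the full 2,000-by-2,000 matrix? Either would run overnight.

Your second option admits a special class of cases that may be easier to get right. Whenever a side trait raises a score, selecting on the score can select that trait instead. In fungus-infected Arabidopsis, choosing the least stunted families can favour heavily colonised ones, probably because both features go with fast development.

Your side trait would be a liking for self-pairs. These are far more often positive than other pairs in human maps, and I suspect in flies too. A model exploiting that could win, and even survive retesting, with almost no new partners.

Take the first option, which contains no self-pairs, and exclude training pairs. If you also run the full matrix, check the positive rates on and off its diagonal, and count the self-pairs in each top 200. Then rerank the two classes separately, choosing your model on pairs of different proteins.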